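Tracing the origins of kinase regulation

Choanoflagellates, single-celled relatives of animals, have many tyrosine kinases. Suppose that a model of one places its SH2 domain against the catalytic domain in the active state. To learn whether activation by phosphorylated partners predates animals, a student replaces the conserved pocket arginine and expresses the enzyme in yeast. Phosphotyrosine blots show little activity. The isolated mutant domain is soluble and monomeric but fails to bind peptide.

An evolutionary conclusion would be premature, since the substitution may alter the activating surface without unfolding the domain. Solubility and size cannot reveal this. The appropriate check is to overlay assigned ¹H-¹⁵N HSQC spectra of the normal and substituted domains, collected ligand-free in matched conditions. Residues whose peaks vanish or shift clearly beyond background are then marked on the model. A cluster limited to the pocket supports a selective binding defect. One extending into the interface means that the enzyme needs an intact pocket, while its need for a partner remains unproven.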